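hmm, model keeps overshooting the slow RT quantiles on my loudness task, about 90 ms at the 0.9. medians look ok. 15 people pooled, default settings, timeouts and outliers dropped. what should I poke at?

I'd check first whether you're comparing trimmed data with untrimmed predictions. Dropping timeouts and slow outliers pulls in the observed 0.9 quantile while barely moving the median. Simulate from the fit, apply exactly the same deadline and exclusions, and recompute the quantiles. If the gap closes, that was the mismatch. The fit should account for the cutoff too, so use a truncated likelihood or include the timeouts as censored trials.

Next comes pooling, since one parameter set for 15 people can distort the distribution's shape. Fit each person separately, or hierarchically if trials are scarce, and average observed and predicted quantiles in the same way. That also shows whether a couple of people account for the 90 ms.

If most people still show the overshoot, look at the defaults. Assuming this is a diffusion model, they usually mean fixed bounds, whereas people facing a familiar timeout, even an unpenalized one, can settle for less evidence as time passes. That varies across tasks and may not hold for loudness, so check your untrimmed data for accuracy falling toward chance near the deadline and fewer timeouts than predicted. If you see both, try a linearly collapsing bound. Also check whether drift variability is fixed at a large value, which can stretch the tail.

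If a small gap survives, compare it with the spread across simulated datasets of your size. The 0.9 quantile is noisy, and a modest misfit is fine to report if your conclusions hold across these variants.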